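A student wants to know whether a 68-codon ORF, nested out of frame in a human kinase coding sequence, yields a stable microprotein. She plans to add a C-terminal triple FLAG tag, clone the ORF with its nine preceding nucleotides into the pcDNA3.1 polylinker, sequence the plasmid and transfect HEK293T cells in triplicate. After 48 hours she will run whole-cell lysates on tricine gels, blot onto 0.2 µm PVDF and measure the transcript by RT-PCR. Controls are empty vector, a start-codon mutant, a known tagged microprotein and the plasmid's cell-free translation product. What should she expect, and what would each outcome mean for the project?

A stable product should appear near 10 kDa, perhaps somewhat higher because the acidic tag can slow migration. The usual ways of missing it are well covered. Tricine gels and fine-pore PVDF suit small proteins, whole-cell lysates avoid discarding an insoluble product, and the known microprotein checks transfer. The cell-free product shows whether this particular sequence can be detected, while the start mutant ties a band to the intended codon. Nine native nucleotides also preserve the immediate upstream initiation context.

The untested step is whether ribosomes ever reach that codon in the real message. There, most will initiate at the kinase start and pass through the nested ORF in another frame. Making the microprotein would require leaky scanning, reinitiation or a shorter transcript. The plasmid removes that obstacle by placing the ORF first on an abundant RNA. Could the trimming also remove something the start codon needs? None of the controls shows that ribosomes in cells recognize this start behind a vector leader. Logic only exposes that gap, and what can happen there had to be shown by experiment. Ribosomes may scan past a start stripped of its native leader, leaving no band despite abundant mRNA and a good cell-free product. Restoring a few hundred native nucleotides can rescue expression even though it adds upstream AUGs. The evidence is thin, and many small ORFs express well alone, but one more construct would reveal the problem.

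She should transfect the planned plasmid beside a version carrying all native sequence from the transcript's 5′ end, with the same tag and 3′ end, and compare protein and RNA. A start-dependent band from either shows that the tagged peptide can accumulate. A band only with the native leader suggests that the short construct initiates poorly. Two blanks would lower the project's priority without proving instability.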